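Can you detect a protein after using an enzyme that specialises in destroying it? Researchers studying basement membranes, the thin mats on which cells rest, do so with collagen IV. They dissolve the mats with collagenase, yet this collagen remains among the strongest mass spectrometry signals, probably because its tips escape cutting.

What carries over to other fields is that an instrument may need just one surviving corner of a molecule.

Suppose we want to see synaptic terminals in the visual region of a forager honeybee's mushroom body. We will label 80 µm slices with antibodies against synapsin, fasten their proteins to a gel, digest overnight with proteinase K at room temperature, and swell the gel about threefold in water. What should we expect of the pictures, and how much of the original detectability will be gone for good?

Once again an enzyme attacks the very thing being measured, and it is easy to confuse cutting it up with removing every trace. Proteinase K stands in for collagenase, and scraps fastened to the gel for collagen's tips. Expect dim pictures, because processing loses dye and threefold swelling dilutes the remainder 27-fold. But calling all that loss permanent would be too gloomy.

The analogy cannot say how much is recoverable. Experience with bee brain, so far qualitative, is that a second antibody round after digestion helps substantially. It may reach surviving targets, or remnants of the first antibody. Before swelling the gel, wash it in buffered saline and repeat the synapsin antibody at 1:50. Wash again and repeat the fluorescent secondary at 1:250, giving each two days at 4 °C.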